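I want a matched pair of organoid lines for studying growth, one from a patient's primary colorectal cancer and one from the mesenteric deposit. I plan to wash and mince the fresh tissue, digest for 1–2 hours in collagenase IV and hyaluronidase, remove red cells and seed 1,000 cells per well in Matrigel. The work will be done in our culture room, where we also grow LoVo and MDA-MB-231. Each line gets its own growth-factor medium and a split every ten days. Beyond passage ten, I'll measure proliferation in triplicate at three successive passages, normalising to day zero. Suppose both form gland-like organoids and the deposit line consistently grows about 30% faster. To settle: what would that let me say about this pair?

I first wonder whether these would still be the patient's cells after more than 100 days in a room with established lines. If an intruder doubled roughly every two days and the organoids every four, one cell could catch up with 1,000 in about 40 days. There is enough time, so the question is whether a transfer would happen at all. Sharing a room is a weak route compared with sharing bottles, and each line has its own medium. MDA-MB-231 typically forms stellate, invasive colonies in Matrigel, which would not resemble glands. LoVo is harder to exclude by eye, but I see no positive sign of takeover, such as an abrupt acceleration or outgrowth of the ten-day schedule. I consider it unlikely, and routine STR matching to patient tissue would confirm identity.

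Next I consider whether the assay could create the gap. Normalising to day zero handles unequal seeding. At a rough doubling time of three to four days, 1,000 cells become 6,000–10,000 in ten days, which should not exhaust regularly refreshed medium. Any crowding would tend to shrink the faster line's lead. I take the separate media to be separate supplies of one recipe. Different growth factors could easily produce a 30% gap, so if the recipes differ, I would run the assay in a common one.

Finally, ten passages select for cells that thrive in Matrigel, and each line samples only part of its lesion. That limits extrapolation to the patient, although the difference between the lines remains real.

I would conclude that this deposit-derived line proliferates reproducibly about 30% faster than its matched primary line under these culture conditions, with the difference stable over three passages. That makes it a useful pair for studying growth, without establishing that the deposit grew faster in the patient or that deposits generally do.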